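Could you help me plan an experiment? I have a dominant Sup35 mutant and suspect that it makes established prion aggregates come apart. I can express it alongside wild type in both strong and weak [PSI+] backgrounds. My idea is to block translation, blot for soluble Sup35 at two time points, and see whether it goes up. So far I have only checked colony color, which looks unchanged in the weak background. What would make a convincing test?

Change your criterion first. Aggregates keep capturing monomer after translation stops, so soluble Sup35 normally falls in weak variants. Your mutant could release enough to cancel that fall without producing any rise. Measure each variant's baseline, since the strong one may show no decline.

Match total expression between wild-type and mutant-containing strains. Sample at least five log-phase cultures of each, then split them between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Resample after about 100 minutes, adjusting from a wild-type pilot. Measure soluble protein by gel entry after 2% SDS at 53°C, and total protein after boiling.

Calculate R = soluble after / soluble before. Require statistical support both for a higher R in the mutant than in wild type and for guanidine lowering the mutant's R, restoring the decline. Wild type with guanidine shows the inhibitor's general effect.

Confirm on semi-denaturing agarose gels that polymers shrink with cycloheximide and are larger with guanidine. Unchanged color doesn't exclude disassembly. If the result is negative, try a higher mutant dose. A positive remains indirect evidence and won't establish net clearance.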